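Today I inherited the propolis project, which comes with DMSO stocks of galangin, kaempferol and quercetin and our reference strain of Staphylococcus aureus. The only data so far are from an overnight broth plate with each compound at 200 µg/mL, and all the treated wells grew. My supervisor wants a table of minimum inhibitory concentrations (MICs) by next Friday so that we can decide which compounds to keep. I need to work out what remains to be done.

Above all, I need to run each compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL and look at every well. My instinct was to go upward from 200, but some flavonols stop S. aureus at one concentration and let it grow at just two to four times that. The old plate could have overshot, so I cannot enter "MIC > 200." I still want the top wells, because other flavonols need high doses or kill with no rebound.

I will match DMSO throughout and prepare a cell-free blank for each concentration, since yellow color and precipitate could confuse the readings. Galangin's range will not tell me where quercetin works, so neither gets a shortened series.

My table will give the lowest concentration that prevents growth on repeat plates, with another column for higher concentrations that allow growth. If 8 inhibits, I will dilute further.

Published results are mixed even for a single compound, and our strain may show no reversal. If I see one, I will repeat it with hourly OD600 readings over 24 hours to exclude a pipetting slip.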